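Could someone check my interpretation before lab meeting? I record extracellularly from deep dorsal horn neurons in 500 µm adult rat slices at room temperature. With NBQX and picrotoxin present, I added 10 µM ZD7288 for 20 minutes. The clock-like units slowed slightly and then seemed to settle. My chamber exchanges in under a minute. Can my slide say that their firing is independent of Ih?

You cannot say that yet, because much of their Ih may have remained at 20 minutes. Under your conditions ZD7288 can need 70–90 minutes to remove nearly all of it. Quick chamber exchange does not guarantee quick access to buried neurons, and a settled rate proves little, since cells can fire steadily on a partly blocked current.

Repeat with 90 minutes of ZD7288, leaving the synaptic blockers in. Divide the rate at 85–90 minutes by the rate in the five minutes before addition, and call a ratio of 0.2 or less inhibition. Follow spike waveforms and run vehicle for the same duration to catch lost or fading units.

Ninety minutes is only a provisional figure. If you can patch, test it at matching depth, temperature and flow. Repeatedly apply 1.5-second steps from −60 to −130 mV, subtract instantaneous from steady-state current, and find when that difference levels off near zero.

Even if the units then fall silent, write "supports Ih dependence", because prolonged ZD7288 can affect other channels too.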